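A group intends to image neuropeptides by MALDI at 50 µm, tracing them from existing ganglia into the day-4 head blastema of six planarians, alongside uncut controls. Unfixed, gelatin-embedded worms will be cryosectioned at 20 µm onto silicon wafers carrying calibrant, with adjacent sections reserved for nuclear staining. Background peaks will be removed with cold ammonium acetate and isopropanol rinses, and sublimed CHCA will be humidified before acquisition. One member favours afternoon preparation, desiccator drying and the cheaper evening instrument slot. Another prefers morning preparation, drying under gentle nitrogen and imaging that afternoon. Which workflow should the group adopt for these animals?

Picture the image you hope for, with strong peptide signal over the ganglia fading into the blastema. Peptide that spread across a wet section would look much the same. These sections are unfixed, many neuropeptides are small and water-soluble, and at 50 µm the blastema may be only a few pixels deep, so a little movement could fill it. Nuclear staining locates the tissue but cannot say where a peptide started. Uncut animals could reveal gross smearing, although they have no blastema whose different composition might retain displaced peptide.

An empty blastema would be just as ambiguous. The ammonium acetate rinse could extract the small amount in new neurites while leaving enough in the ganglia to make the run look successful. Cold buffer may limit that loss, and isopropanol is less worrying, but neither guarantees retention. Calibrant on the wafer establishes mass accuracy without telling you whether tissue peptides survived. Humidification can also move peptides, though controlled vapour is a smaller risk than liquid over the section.

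Some rinsing is needed to clear the background, however, so does the section survive being dried afterwards? That cannot be predicted from these details. What has been observed experimentally is that rinsed, unfixed planarian sections can crack whether they dry under nitrogen or in a desiccator, breaking up the anatomy you want to trace. Capillary forces may be the reason. Supercritical CO₂ drying can lessen this, with neuropeptides still localized after brief rinses, though the support is only qualitative.

I would adopt neither proposal and use a critical point dryer, which an electron microscopy facility may have. As an empirical starting recipe, rinse for 10 seconds in ice-cold 150 mM ammonium acetate and 30 seconds in isopropanol, then load the wafer submerged in isopropanol. Fill and purge with liquid CO₂, allowing four minutes for the purge, hold above 31 °C and 1200 psi for four minutes, and vent slowly while warm. On one spare regenerate, photograph sections before rinsing and after each drying method to compare cracking, and confirm that peptide signal stays over the ganglia before using the study animals.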